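An empty library can be the reward for a long first incubation in subtractive hybridization. This method enriches sequences that differ between samples by annealing twice. Extending the first round improves selection, but leaves too few single strands to pair in the second.

In yeast, an auxin receptor links a tagged protein to the machinery that destroys it. Overproducing the receptor can spare more protein, possibly because the two partners bind separate receptors. Both responses rise and then fall, for different reasons.

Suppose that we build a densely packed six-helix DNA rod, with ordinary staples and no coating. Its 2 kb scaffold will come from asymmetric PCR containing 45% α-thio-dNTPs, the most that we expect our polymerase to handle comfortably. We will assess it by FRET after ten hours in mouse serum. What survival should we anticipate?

The setting is chosen by what one step can bear, although the finished product may peak at something much gentler.

| Case | Input raised | What can suffer |
|---|---|---|
| Hybridization | First annealing time | Second annealing |
| Yeast | Receptor level | Target destruction |
| Rod | α-thio share | Folding |

Suspect lower survival than the heavy modification promises, and a misleading impression that the protection is useless.

For small wireframes, the limit is known. Survival roughly doubles at 15–20%, whereas assembly is impaired at 35% and poor at 50%, despite continued synthesis. Additional staples do not visibly repair it. Dense packing could shift this optimum, so no figure can be promised for the rod. Prepare 0, 10, 15, 20 and 35% versions alongside the planned one, image them, and test them in one serum lot. Keep the well-folded version that survives best.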